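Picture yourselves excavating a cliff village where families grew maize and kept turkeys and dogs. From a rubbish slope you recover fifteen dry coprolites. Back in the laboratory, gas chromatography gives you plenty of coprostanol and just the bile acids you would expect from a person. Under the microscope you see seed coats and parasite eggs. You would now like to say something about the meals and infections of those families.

A coprolite can look human in its lipids while its host DNA is mostly dog. We do not know why, or how often, but you could be describing a dog's dinner. So wherever dogs lived, check the DNA, even when nothing looks canine. Sample the inside, shotgun sequence a few million reads, and count unique dog and human matches against your blanks and sediment. Make sure the fragments are short and show ancient damage. If dog dominates, report the disagreement, call the piece possibly canine, and leave it out of your account of those families.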